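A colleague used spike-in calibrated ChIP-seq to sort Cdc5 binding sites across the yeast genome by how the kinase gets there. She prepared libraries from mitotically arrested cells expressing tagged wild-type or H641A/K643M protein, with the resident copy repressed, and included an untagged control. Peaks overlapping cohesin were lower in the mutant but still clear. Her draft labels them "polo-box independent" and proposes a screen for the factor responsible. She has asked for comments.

The label is premature because this allele only partly disables docking in cells. H641A/K643M removes the phosphate pincer while sparing the peptide-binding cleft. It typically leaves around half to two-thirds of the signal at cohesin, even though recruitment there depends almost entirely on the polo-box. Spike-in calibration makes libraries comparable, but it cannot compensate for an incomplete loss of function.

Before screening, she should repeat the mapping with W517F/V518A/L530A, or add W517F to her existing construct. Both alter the cleft and nearly eliminate recruitment to cohesin. The repressible wild-type copy must stay, since W517F/V518A/L530A cannot support growth, and a blot should confirm comparable protein levels.

For each arm peak, she should then calculate (mutant − untagged)/(wild type − untagged) from calibrated, input-normalized signal. Peaks that collapse with the cleft allele belong in the polo-box-dependent class, however well they survived the pincer substitutions. Peaks that persist, as subtelomeric ones can, are the candidates for another route. The current libraries remain useful if described as coming from a partial loss-of-function allele.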